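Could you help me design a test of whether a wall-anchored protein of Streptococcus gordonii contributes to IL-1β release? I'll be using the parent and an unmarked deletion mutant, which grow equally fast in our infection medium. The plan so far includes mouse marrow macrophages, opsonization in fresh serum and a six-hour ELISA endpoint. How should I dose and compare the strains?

Most people would first fear a growth defect, but your strains grow alike. I would look instead at whether your samples differ in how they meet the detector, because any such difference gets folded into the property being reported. A scanning ion-conductance microscope has this trouble: its probe approaches charged surfaces more closely, and so reports them as lower than they are.

Your detector is a macrophage, and it may ingest the altered bacterium more readily. Extra mutant inside could offset weaker induction, making an active protein look irrelevant.

Start with equal, plated inocula, but measure the intracellular dose, which can still differ. Include opsonized and unopsonized bacteria, since serum can favour one strain's uptake and can also depress IL-1β. Centrifuge briefly, give 30 minutes for ingestion and an hour in antibiotics, then wash, lyse and plate. Take cytokine and later counts from parallel wells.

Don't just divide IL-1β by colonies, as release sometimes comes from bacteria that never enter. Use several inocula, and compare the strains where their intracellular loads coincide.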